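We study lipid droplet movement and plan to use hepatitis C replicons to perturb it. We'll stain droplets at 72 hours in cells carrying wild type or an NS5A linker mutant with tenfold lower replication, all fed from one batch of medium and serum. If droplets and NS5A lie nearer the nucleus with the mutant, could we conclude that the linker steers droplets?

Droplets are sensitive to feeding, but a shared batch rules out differences in the lipid supplied. Your perturbation, however, varies in strength as well as in kind, and a smaller dose of the same influence can pass for a different influence.

Cells with the mutant carry less viral machinery, and can also grow faster and become more crowded. You might credit the linker with a shift that any weak replicon would produce. Plasmid expression helps, but can't decide this alone, because NS5A can localize differently there. Other groups' results are mixed, so test the matter in your replicating cells.

Add two similarly impaired domain II mutants. At 72 hours, confirm matching viral protein and luciferase, normalised to the four-hour reading. Image all the constructs together at comparable confluence, including a polymerase-dead control, and measure distances to the nuclear outline. If only the linker mutant shifts the droplets, low replication alone isn't responsible. If the controls do too, you haven't shown a role for the linker.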